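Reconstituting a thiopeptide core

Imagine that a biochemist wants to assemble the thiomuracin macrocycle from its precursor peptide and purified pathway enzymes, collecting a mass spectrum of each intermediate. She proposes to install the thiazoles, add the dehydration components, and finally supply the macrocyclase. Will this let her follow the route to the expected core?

A stepwise reconstitution is informative when its stages lead to the native modification pattern. Wild-type LazA, the lactazole precursor, is a case where they do not. In vitro, forming its azoles beforehand leads to macrocycles with a surplus or a missing dehydration. Authentic lactazole A is made by supplying all five Laz enzymes, Streptomyces tRNA-Glu and its synthetase at the outset.

The pathway here is thiomuracin's, in which thiazoles do form before dehydroalanines. The proposed additions follow the enzymes' own order, and lactazole's behavior gives no reason to abandon them.

She should incubate the precursor with the thiazole-forming enzymes, ATP and magnesium, looking for a loss of about 20 Da per thiazole. Once that is complete, she adds the dehydratase proteins with a source of glutamyl-tRNA and follows the loss of 18 Da per dehydration. She then adds the macrocyclase and checks the cyclized core by accurate mass and fragmentation. The staged plan is sound, and she should carry it out, saving an aliquot before each addition.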